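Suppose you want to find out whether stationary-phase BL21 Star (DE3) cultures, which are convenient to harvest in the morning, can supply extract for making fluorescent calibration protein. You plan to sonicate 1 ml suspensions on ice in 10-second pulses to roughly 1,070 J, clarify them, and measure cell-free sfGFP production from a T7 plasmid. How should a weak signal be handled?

Blaming the culture's age would overlook the sonication dose, which is high enough to depress yield. Although this strain usually goes without run-off, extract sonicated this hard makes more protein with it, whether the cells are exponential or stationary. Warm the clarified lysate to 37°C for 1 hour, centrifuge at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. Whether that repairs the whole loss is unknown. Salvage the batch this way, then judge your cultures using fresh extract made at about 540 J/ml without run-off.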